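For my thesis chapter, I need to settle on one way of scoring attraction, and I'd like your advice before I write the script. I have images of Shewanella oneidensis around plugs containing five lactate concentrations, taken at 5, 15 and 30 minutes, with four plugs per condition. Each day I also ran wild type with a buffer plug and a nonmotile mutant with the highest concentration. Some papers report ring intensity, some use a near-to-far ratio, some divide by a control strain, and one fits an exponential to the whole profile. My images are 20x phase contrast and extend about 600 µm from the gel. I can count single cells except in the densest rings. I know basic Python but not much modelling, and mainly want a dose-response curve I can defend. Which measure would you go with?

I'd use cell density in a fixed band beside the plug, divided by the density in the same band for that day's wild-type buffer control. This fold accumulation needs no modelling and corrects for daily differences in the culture.

A near-to-far ratio is weaker here because lactate diffuses about 600 µm within minutes, so your far zone isn't a true baseline. Phase intensity isn't linear with cell number, and exponentials fit rings poorly. Dividing by the nonmotile mutant can inflate the score, since non-swimmers added around a plug may leave an empty band beside it, probably a stagnant layer that only swimmers cross quickly. Check your mutant images for this, and don't read a gap as repulsion.

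- Choose one band wide enough to contain the rings, perhaps 0 to 200 µm from the gel edge itself, and fix it before comparing doses.
- Use one primary time. I'd take 15 minutes, or 5 if many rings are uncountable by then, and show the others as supporting data.
- Where cells merge, assign those patches your highest countable density and mark the results as lower bounds. Dropping them would remove your strongest responses.
- Plot log2 fold accumulation against log concentration, showing every plug and using days as replicates. Show the nonmotile mutant alongside as a check on passive accumulation.

Check the script against hand counts on about ten images, and don't force a sigmoid, since accumulation can fall at high doses. I'd label the axis "accumulation", because lactate consumption also creates oxygen gradients that Shewanella can follow.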